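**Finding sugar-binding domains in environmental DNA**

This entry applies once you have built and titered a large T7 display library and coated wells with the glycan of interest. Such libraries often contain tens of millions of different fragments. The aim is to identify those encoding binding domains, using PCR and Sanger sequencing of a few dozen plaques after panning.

1. Assume only 10- to 15-fold net enrichment per round (E). Evidence for this is limited, so calibrate with a known binder diluted into insertless phage.
2. Compute rounds as log(target odds / starting odds) / log(E), where odds are fraction/(1−fraction). Target 10%, because small plaque samples reveal only common clones.
3. Schedule eight rounds for rare clones, because climbing from 10⁻⁸ takes six or seven.
4. Archive each round instead of stopping early to preserve diversity. After three rounds, such binders remain too scarce to pick.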